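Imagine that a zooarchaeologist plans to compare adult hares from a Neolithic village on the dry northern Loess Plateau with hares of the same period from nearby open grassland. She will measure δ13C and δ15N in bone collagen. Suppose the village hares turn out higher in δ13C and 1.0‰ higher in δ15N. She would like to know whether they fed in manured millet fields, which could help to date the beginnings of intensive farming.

Collagen is built from food, so its δ13C tracks C4 intake and its δ15N tracks dietary nitrogen, plus a trophic increase.

**Question 1. Why is the joint rise insufficient evidence of manured millet?**

In semi-arid northern China, wild annual C4 herbs average about 2‰ higher in leaf δ15N than biennial and perennial C3 herbs, possibly because of nitrogen physiology or life history. Hares eating more of these weeds could gain in both isotopes without entering a field.

**Question 2. What should she measure and calculate?**

Results differ between labs, and the gap depends heavily on species, so she must check it locally. She should measure δ15N and nitrogen concentration in the main hare foods at several unmanured sites, comparing plants that grow together. The offset, D, is C4 minus C3 δ15N, with species weighted by their likely nitrogen contribution.

Next she estimates each group's C4 fraction, f, by placing its diet-corrected δ13C between the C3 and C4 plant values. With nitrogen concentrations N4 and N3, the C4 nitrogen share is p = f × N4 / (f × N4 + (1 − f) × N3).

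Assuming a shared baseline, wild plants predict a difference of D × (p_village − p_grassland). She keeps the sign of D and subtracts this prediction from the observed difference, carrying through uncertainty in D, diets and group means. If D is tightly around zero, she skips the correction. If it is too noisy, she tests her conclusion under positive, zero and negative offsets.

**Question 3. Suppose D is 2‰, the shares are 0.5 and 0.1, and the residual's 95% interval extends 0.5‰ either way. What should she conclude?**

The prediction is 2 × 0.4 = 0.8‰, leaving 0.2 ± 0.5‰. A clearly positive residual would have made manuring a candidate, along with baseline differences, dung-enriched ground and physiology. This one is indistinguishable from zero. Although crop feeding remains possible, she should conclude that wild plants suffice and should not use these hares to date manuring.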